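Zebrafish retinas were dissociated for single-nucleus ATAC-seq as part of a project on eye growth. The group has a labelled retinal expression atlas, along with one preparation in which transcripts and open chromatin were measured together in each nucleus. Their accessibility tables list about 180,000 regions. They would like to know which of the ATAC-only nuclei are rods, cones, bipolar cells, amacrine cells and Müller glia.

A quick transfer using all those regions may confuse retinal types because most zeros reflect missed fragments.

Suppose an open site is detected with probability p. A gene covering n independently sampled open sites is detected with probability 1 − (1 − p)^n. For illustration, p = 0.05 and n = 10 give about 0.4. Gene totals should thus be steadier predictors, which can repay the loss of remote enhancers even though paired data permit any features.

Accordingly, sum fragments from 2 kb upstream through each gene's end, processing paired and ATAC-only nuclei alike. Train a partial least squares regression from normalized atlas RNA to K label columns coded +1 or −1, starting at K components and cross-validating. Apply it to the paired RNA and rescale, leaving the scores continuous. Train a second such regression from the paired accessibility totals to those scores. Apply that to the ATAC-only nuclei, rescale, and choose the top label.

This argument is a plausible model, and the practical support comes from human marrow. For retina, withhold some RNA-labelled paired nuclei and compare mean per-type error for genes and regions. That check will miss batch effects.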